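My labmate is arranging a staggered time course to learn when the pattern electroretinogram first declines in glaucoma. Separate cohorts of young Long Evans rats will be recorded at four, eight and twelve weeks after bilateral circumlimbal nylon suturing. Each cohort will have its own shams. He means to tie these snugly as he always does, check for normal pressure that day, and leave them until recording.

His shams will change along the very time course he is measuring. Roughly half of snugly sutured eyes in these rats develop sustained hypertension within three to five weeks and lose ganglion cells, so his later comparisons will understate the injury. Slack ties make this less common, but some still fail.

He should leave visible gaps under every sham suture and take awake pressures weekly in every cohort until its recording day. Before viewing any waveforms, he should exclude sham eyes that miss a preset requirement of at least 80% of readings below 20 mmHg.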